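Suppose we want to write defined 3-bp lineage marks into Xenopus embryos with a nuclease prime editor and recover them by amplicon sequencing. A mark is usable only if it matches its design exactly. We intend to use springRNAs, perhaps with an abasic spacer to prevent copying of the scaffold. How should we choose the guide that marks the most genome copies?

Each sequenced copy is unedited, exactly marked, scaffold-bearing or otherwise altered. Call the counts U, E, S and F. The usable fraction, or yield, is

Y = E / (U + E + S + F).

Precision is P = E / (E + S + F). Moving copies from S to U raises P and leaves Y untouched. Removing scaffold products therefore supplies more marks only to the extent that E grows.

In zebrafish embryos, a spacer lowers S with no detectable growth in E, while a pegRNA with a short homology arm raises E severalfold over a springRNA. Whether or not annealing at the second junction accounts for that gain, Y registers it. The arm is thus the leading candidate, and the change of species calls for a direct comparison.

Make a pegRNA with a 13–14 nt arm and a 10–13 nt primer-binding site. Inject it, a matched springRNA and the spacer version into separate groups, and sequence about ten individual frog embryos from each. Build the lineage marks with whichever design gives the highest Y.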